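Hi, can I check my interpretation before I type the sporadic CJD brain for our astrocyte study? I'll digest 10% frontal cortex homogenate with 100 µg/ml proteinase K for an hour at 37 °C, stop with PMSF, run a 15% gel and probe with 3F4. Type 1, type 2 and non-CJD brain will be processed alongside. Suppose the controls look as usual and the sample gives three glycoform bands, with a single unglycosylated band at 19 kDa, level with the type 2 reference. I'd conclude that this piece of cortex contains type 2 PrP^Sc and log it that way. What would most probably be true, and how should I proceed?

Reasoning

Typing infers the form of PrP^Sc from where proteinase K stops trimming it. Cleavage near residue 82 leaves the roughly 21 kDa unglycosylated fragment of type 1, while cleavage near residue 97 leaves the 19 kDa fragment of type 2. The 3F4 epitope, around residues 109 to 112, survives in both, so the antibody suits the comparison.

Could something else put a band at 19 kDa? Residual normal PrP is unlikely after this digestion, particularly with a clear non-CJD lane and three glycoforms in the sample. A migration artefact is unlikely when both references resolve as usual on the same gel. Homogenate pH can influence cleavage, but in ordinary buffered conditions a single band level with the type 2 reference gives little reason to suspect it.

The remaining issue is whether one visible band means only one type is present. Types 1 and 2 can coexist in sporadic CJD, a minor component can fall below detection with 3F4, and other brain regions can differ. That would undermine a claim of pure type 2 throughout the brain. The proposed claim is only that this piece of cortex contains type 2, which would remain true even with some undetected type 1. Likewise, assigning MM2, MV2 or VV2 would require the codon 129 genotype, but the entry makes no such assignment.

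The sample would very probably contain type 2 PrP^Sc as its predominant protease-resistant form. The assay can go ahead as planned, with the result logged as type 2 in the sampled frontal cortex by 3F4 immunoblot.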